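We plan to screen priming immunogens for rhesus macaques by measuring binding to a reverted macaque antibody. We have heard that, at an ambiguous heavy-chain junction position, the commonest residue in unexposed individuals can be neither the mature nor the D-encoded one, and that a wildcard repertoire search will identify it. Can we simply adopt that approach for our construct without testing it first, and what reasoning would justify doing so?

Each animal generates its own junctions, so its precursors carry a distribution of residues at your position. Expansion and amplification copy sequences without adding recombinations, so count each clonotype once per animal.

In deep repertoires from several unexposed macaques, select same-length CDR3s matching your reverted pattern from D motif to end, with that position unrestricted. If n(a) of N matching clonotypes carry residue a, its frequency is f(a) = n(a)/N. A construct carrying a matches a randomly chosen precursor clonotype there with estimated probability f(a). The largest f therefore gives the most matches, and nothing requires it to belong to the mature or D-encoded residue.

The last step, from more matches to better immunogens, is an assumption. The approach gives a workable construct, but that benefit has not been shown. The third-residue preference is known in human PG9-like loops, so check your own winner in macaques, confirming that it recurs and survives dropping any animal.

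Then adopt it as your best bet without waiting for a comparative trial, and confirm hits on diverse natural precursors, whose other junction differences this calculation ignores.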